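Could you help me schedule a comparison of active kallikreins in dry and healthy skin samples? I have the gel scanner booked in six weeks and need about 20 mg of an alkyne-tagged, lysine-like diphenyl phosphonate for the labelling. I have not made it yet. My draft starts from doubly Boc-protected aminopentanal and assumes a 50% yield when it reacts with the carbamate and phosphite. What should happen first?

Secure the probe first, because your aldehyde will deliver a tenth of that yield at most. Lewis acid may undo its double protection.

In week one, make 5-azidopentanal in small, shielded batches without distillation. In week two, condense it using copper(II) triflate in dichloromethane, the pairing suited to triphenyl phosphite. The alkyne tolerates this if you add no reductant. Budget provisionally for 60%. In week three, free the amine over 72 hours with polymer-bound triphenylphosphine in moist THF. Use those measured yields to size a repeat batch before labelling any skin extracts.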